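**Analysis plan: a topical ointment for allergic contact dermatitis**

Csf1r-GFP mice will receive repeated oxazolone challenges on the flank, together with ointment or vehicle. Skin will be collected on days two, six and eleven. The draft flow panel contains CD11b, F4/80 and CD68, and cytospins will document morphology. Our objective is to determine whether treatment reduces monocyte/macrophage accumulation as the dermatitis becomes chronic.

The draft panel lacks Ly6G although sampling extends into the second week. By then, inflamed skin can be dominated by mononuclear-looking Ly6G+ cells expressing Csf1r-GFP, F4/80 and CD68, which probably do not derive from monocytes. An ointment that reduced only these cells would appear to reduce macrophages.

**Staining.** Every sample will also receive anti-Ly6G (1A8) and anti-Ly6C. After excluding doublets and CD19+, CD90+ and NK1.1+ events, we will partition CD11b+ cells by these two markers. Fluorescence-minus-one controls will then define GFP, F4/80 and CD68 positivity within each partition.

**Endpoints.** The primary comparison between arms will use Ly6G− cells positive for all three markers, per square centimetre, at each harvest. Ly6G+ cells will be reported separately by phenotype. The monocyte/macrophage share cannot exceed 100% minus the Ly6G+ percentage.

**Uncertainty.** The overlap is established in viral skin infection and may not occur in dermatitis. If Ly6G+ cells are rare throughout both arms, the conventional interpretation holds. Otherwise, we will assess their likely origin in a separate CX3CR1-GFP cohort.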